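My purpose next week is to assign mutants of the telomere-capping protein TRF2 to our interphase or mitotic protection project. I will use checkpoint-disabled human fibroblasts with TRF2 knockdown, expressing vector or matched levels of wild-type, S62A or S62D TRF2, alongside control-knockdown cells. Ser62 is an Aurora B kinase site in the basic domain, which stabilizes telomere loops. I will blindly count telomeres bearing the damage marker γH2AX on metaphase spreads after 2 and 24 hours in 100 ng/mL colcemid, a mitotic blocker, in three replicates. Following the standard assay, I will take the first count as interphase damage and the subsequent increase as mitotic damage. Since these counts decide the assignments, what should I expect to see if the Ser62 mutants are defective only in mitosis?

Incomplete knockdown leaves some endogenous TRF2, which could conceal a weak defect. That residue is shared across the rescue lines, however, and the vector, wild-type and control-knockdown cells will show the available range. Matched expression and blind scoring likewise make dosage and observer bias unlikely explanations.

The 24-hour spreads will include cells arrested for different lengths of time, and some damaged cells may die or slip out of mitosis. This could soften the late increase, but disabled checkpoints should keep mitotic entry broadly comparable, so it is unlikely to reverse an assignment.

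The first count is more troublesome because it is only approximately an interphase measurement. Every scored cell is already mitotic and may have spent two hours or so exposed to active Aurora B. With wild-type TRF2 that contributes little, since deprotection takes many hours of arrest to build. A Ser62 mutation could remove that very delay. If phosphorylation weakens the basic domain's hold on telomere loops, S62D enters mitosis with every molecule already mimicking the modified state. Its loops could remain protected throughout interphase, then open promptly when other mitotic factors act. Since γH2AX forms within minutes, that damage would appear in the first count.

Subtraction would then compound the error. Early mitotic damage would be credited to interphase and also deducted from the mitotic increase. If the susceptible telomeres were used up early, a purely mitotic defect could look purely interphase.

A mitosis-only defect therefore need not give a normal 2-hour count followed by an exaggerated rise. S62D may already be high at 2 hours, with a normal or smaller subsequent increase, while S62A should start near wild type and rise less if phosphorylation promotes deprotection. The timing is uncertain, but misassignment is a real risk. Before assigning either mutant, count telomeric γH2AX directly in untreated interphase nuclei, including G2 cells. Wild-type levels there, alongside altered counts on spreads, would place the mutant in the mitotic project.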